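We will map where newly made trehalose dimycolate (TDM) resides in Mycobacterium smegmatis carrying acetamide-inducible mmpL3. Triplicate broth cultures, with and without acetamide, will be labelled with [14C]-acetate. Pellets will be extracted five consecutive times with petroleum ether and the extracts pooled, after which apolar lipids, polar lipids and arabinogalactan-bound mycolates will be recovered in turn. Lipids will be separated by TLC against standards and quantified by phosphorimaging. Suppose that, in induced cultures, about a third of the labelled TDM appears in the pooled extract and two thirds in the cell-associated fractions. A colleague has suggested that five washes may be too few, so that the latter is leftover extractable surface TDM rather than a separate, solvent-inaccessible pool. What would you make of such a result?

The colleague's suggestion can be sized by asking how inefficient each wash would have to be. If all the labelled TDM formed one equally accessible pool, leaving two thirds behind after five washes would require each wash to remove only about 8% of what remained. By comparison, a modest efficiency of 40% per wash would leave about 8% of an accessible pool after five rounds, and 50% would leave about 3%. On those rough figures, leftover surface material would amount to only 1–3% of total labelled TDM, far short of the 67% to be explained.

Very poor extraction is conceivable if solvent barely contacts a wet, compact pellet. However, petroleum ether is an established solvent for loosely associated mycobacterial TDM, and five fresh portions with proper dispersal should recover most of that material. Incomplete washing could therefore shift the proportions slightly, but is unlikely to create the larger fraction. Counting a small aliquot of each wash before pooling would document the expected decline at little cost.

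The other consideration is how much location can be inferred from solubility. TDM is made outside the plasma membrane by the antigen 85 enzymes, using trehalose monomycolate exported by MmpL3. TDM that resists petroleum ether can therefore be firmly embedded in the mycomembrane, and its retention does not imply failed export. This limits the anatomical label attached to the pool without undermining the fractionation.

The result is best read as two operationally distinct pools: about one third of newly made TDM is readily extractable at the surface, and about two thirds is more tightly associated with the envelope and requires stronger solvents. Five washes are reasonable, and the planned comparison with uninduced cultures can show whether mmpL3 induction changes the amount of TDM or its distribution between these pools.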